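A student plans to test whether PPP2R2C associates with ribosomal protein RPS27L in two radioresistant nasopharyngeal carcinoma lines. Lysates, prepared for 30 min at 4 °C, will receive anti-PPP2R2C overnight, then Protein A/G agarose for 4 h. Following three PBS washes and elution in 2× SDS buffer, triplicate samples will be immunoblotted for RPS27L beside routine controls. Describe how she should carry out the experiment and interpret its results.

Let's follow the sample from cell to blot. We lyse each line for 30 minutes at 4 °C in a mild non-ionic detergent buffer with protease and phosphatase inhibitors, clear the lysate and save some as input. Equal amounts of protein then receive anti-PPP2R2C or matched control IgG overnight, followed by Protein A/G agarose for four hours. We wash three times in cold PBS, heat in 2× SDS buffer and run input, IgG and specific pulldown side by side.

Could RPS27L simply stick to the beads or antibody? Ribosomal proteins are abundant and basic, and PBS is a gentle wash, so some background is plausible. But the IgG sample, one of our routine controls, sees the same beads, lysate and washes. General stickiness large enough to explain the result would give a comparable band there. Cross-reactivity peculiar to anti-PPP2R2C would escape that control, but we have no particular reason to expect it, and a reciprocal pulldown would address it.

What about the antibody chains released by SDS? They run near 50 and 25 kDa, well clear of RPS27L at roughly 10 kDa. The heavy chain can obscure PPP2R2C when we confirm bait recovery, so we use a light-chain-specific or conformation-specific secondary for that blot. For RPS27L, we want a high-percentage or Tricine gel, a 0.2 µm membrane, a short transfer and an antibody that distinguishes it from RPS27.

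So she can proceed as planned. If PPP2R2C is recovered and RPS27L is reproducibly enriched over IgG in both lines, we conclude that the proteins associate in these lysates. That could be direct or bridged by other proteins or RNA, and it doesn't establish a role in radioresistance. Equal bands in the specific and IgG lanes mean background. No band, despite good input and bait recovery, means no association was detected under these conditions.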